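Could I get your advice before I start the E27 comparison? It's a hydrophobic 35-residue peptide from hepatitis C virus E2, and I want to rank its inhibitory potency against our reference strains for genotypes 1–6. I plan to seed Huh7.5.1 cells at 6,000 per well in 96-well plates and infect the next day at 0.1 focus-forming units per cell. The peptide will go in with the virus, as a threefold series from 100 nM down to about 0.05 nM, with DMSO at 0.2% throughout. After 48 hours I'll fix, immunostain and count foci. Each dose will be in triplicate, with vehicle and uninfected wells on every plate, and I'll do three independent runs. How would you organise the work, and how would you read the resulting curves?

A stained focus needs both successful entry and living cells that make viral antigen, so I first wonder whether a hydrophobic peptide could lower counts by harming the monolayer. The top dose is only about 0.4 µg/mL, whereas membrane-damaging peptides generally need micromolar concentrations. To fake a nanomolar inhibition curve, E27 would have to be exceptionally toxic, which is unlikely. DMSO is low and matched. A nuclear counterstain will confirm that cell numbers hold, and an inactive peptide should give flat curves at the vehicle level.

Next I consider whether counting could hide inhibition. The inoculum is roughly 600 to 1,000 focus-forming units per well, depending on overnight growth. That is crowded, and fast-spreading strains could produce merged foci by 48 hours, undercounting the controls. I would check the vehicle wells for each strain and reduce the inoculum if foci touch.

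Adsorption to plastic could also reduce the lowest doses, but with identical handling it should shift all strains similarly and largely preserve their order. I would make the series in DMSO in low-binding tubes and dilute it into medium just before use.

I would go ahead as planned. Titre the stocks on the same cells, then test all six genotypes in each run from one shared eight-point series, keeping serum, volume and timing identical and avoiding edge wells. Subtract uninfected background, express counts as a percentage of that strain's vehicle wells on the same plate, and fit a four-parameter logistic curve for each run. Rank by geometric mean IC50, treating differences of less than roughly two- to threefold as ties unless the runs agree tightly. If a curve never reaches 50% inhibition, report its IC50 as above 100 nM. I would read dose-dependent loss of foci over an intact monolayer as real antiviral activity, with the ranking applying to these particular reference strains.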